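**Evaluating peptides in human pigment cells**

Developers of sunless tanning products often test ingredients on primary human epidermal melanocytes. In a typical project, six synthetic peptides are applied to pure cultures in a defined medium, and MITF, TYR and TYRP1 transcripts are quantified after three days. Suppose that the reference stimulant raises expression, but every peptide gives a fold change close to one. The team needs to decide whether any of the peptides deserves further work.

Such readings come from cells that have been separated from their usual partners. Isolating melanocytes removes the keratinocytes that supply αMSH and other cues, so a peptide that enhances those cues may register nothing. A reference stimulant acts unaided and cannot warn of this gap. The remedy is to restore a signal too weak to act alone.

First, check the medium for αMSH, pituitary extract or agents that raise cAMP, as these may already provide stimulation. Then titrate αMSH, initially over 0.02 to 20 nM, and select the highest concentration at which transcripts, tyrosinase activity and melanin remain at resting levels. This step deserves the most care, because a strong dose can hide enhancement. The starting guess of 0.2 nM comes from mouse B16F10 cells, so determine the value for each donor.

Second, test non-toxic peptide concentrations with and without this low dose, adding both together in phenol red-free medium. Include vehicle, the low dose alone and a fully stimulating αMSH control, all with equal solvent.

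Third, harvest RNA at 72 hours. The full dose should raise MITF and TYR. The low dose should not, and must be reduced if it does.

Fourth, subtract the reference gene Ct from each target Ct to obtain ΔCt. Subtract the ΔCt of the matching peptide-free group to obtain ΔΔCt, and calculate 2^(−ΔΔCt). The peptide-by-αMSH interaction in a two-way ANOVA on ΔCt tests whether the effect depends on hormone.

Finally, verify dose-dependent responses with the low dose present. Read L-DOPA oxidation at 475 nm and melanin in cells and medium at 405 nm, correcting for peptide blanks and protein content.

Advance peptides that work only in combination as potentiators. The evidence behind this procedure is confined to one formulation in mouse melanoma cells, so its value in human cultures must be judged from these comparisons. A hit does not yet demonstrate tanning.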